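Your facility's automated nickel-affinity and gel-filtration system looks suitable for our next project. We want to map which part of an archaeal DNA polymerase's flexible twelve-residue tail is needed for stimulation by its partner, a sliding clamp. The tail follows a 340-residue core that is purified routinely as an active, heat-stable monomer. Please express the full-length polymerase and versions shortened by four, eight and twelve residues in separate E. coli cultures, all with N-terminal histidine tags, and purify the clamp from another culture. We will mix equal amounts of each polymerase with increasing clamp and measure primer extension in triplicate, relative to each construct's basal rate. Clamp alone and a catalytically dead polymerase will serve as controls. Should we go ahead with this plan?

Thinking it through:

Shortening the tail could alter folding, DNA binding or the fraction of active enzyme, in addition to clamp contact. However, the core is already known to be an active, stable monomer, so removing flexible residues is unlikely to damage it. Expressing stimulation relative to each construct's own basal rate largely cancels differences in active concentration, and the clamp titration helps distinguish weakened binding from a lost response.

The histidine tag is at the opposite end of the chain from the deletions and is the same in every construct. Any effect it has is shared with the full-length reference, so it should not create a pattern that follows tail length.

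An automated system may pass successive proteins through the same tubing and columns, and gel filtration would not separate polymerases differing by twelve residues or fewer. Some full-length enzyme could thus reach a shortened preparation. With ordinary washing this would be a trace, and its contribution would be proportional. Even 1% carryover, stimulated tenfold, would raise an unresponsive construct of similar basal activity only to about 1.09 times its basal rate. That could not be mistaken for the tenfold response. Because every truncation retains an active core, a trace contaminant cannot dominate the signal, and separately expressed monomers offer no route to mixed complexes.

Finally, host polymerase or nuclease could accompany the purified proteins. Polymerase activity in the clamp stock would rise through the titration and mimic stimulation, but the clamp-only reaction would expose it, as it would primer degradation. The catalytically dead polymerase likewise reveals background activity arriving through the polymerase purification. Both sources are already covered.

None of these risks is likely to distort the comparison, and there is good reason to expect the series to show, in four-residue steps, how much of the tail stimulation requires. Go ahead as planned.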